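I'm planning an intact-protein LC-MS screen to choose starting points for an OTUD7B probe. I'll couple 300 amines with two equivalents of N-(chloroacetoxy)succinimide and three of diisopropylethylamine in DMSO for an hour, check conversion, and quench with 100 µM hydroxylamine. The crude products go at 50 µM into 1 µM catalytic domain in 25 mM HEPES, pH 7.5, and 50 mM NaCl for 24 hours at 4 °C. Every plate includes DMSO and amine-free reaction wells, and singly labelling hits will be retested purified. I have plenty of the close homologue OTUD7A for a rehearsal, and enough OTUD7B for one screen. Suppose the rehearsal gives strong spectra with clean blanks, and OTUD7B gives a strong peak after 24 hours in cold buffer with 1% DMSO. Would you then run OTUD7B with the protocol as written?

Your most obvious hazard is leftover activated ester, which could acylate lysines and imitate labelling. Whether 100 µM hydroxylamine is enough depends on the volume that figure refers to, but the amine-free wells carry the most unused ester, so clean rehearsal blanks would largely settle it. Purified retesting will catch hits caused by impurities, and your OTUD7B peak shows that a day of cold, low salt and DMSO is tolerable.

But what else goes into a screening well? With 50 µM product come about 150 µM diisopropylethylamine, up to 100 µM N-hydroxysuccinimide, and whatever the quench leaves behind. Your 25 mM HEPES should hold the pH, and chromatography should separate most of these from the protein before ionization. During the incubation, though, they sit with it in large excess. OTUD7A will have tolerated that mixture, while OTUD7B will have met only buffer and solvent. Close homologues differ in surface residues and stability, so one can aggregate or become heterogeneously modified where the other stays intact.

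If that happened to OTUD7B, it would affect every compound well, because they share those ingredients. Aggregated protein might never reach the detector, leaving you with unreadable spectra or labelling percentages calculated from a small soluble remnant. Your amine-free wells would reveal the problem, but only after you had spent the protein, and purified retests cannot recover hits you never detected.

I think OTUD7B is more likely than not to cope. Still, finding out costs a day and about six wells, roughly two percent of a screen you cannot repeat.

So I wouldn't commit the full stock yet. Incubate three wells of OTUD7B with the quenched amine-free mixture at screening dilution, beside three with DMSO, for 24 hours at 4 °C, and compare absolute protein signal as well as mass. If they match, run the protocol as written. If the signal collapses or the mass shifts, keep the remaining protein until you have cleaned up the crude products.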